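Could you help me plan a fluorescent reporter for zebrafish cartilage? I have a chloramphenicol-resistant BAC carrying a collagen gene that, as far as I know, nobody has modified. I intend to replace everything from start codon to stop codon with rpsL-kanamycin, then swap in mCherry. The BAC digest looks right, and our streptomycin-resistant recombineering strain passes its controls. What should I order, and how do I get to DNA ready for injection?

Order primers for both cassette orientations. One pair seems sufficient because the cassette is temporary and drives its own expression, but the intermediate has to survive propagation in E. coli. At human transthyretin, only the orientation opposing the gene gives stable intermediates. The reason is unknown, and one locus cannot predict yours.

1. Call the 50 sense-strand bases before the start codon U and the 50 after the stop codon D. Read the cassette from promoter to kanamycin end.

2. Write all primers 5′ to 3′. For the opposing version, use U plus the reverse complement of the cassette's last 24 bases, paired with the reverse complement of D plus the cassette's first 24 bases. For the matching version, exchange the two cassette-binding segments.

3. Recombineer the two products in parallel. If you can afford only one, the opposing version is a reasonable but weakly supported choice.

4. Screen colonies in 96-well plates by PCR across both junctions, pairing primers to suit each orientation. Check positives by restriction digestion and pulsed-field electrophoresis. If one design gives no stable clones despite working controls, move to the other before repeating it. Usual efficiencies can promise plenty of clones when the usable yield is zero.

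5. Electroporate verified DNA into a fresh streptomycin-resistant host, since modified and unmodified BACs can share a cell. Select with chloramphenicol and kanamycin. Continue with whichever version keeps its expected digest and streptomycin sensitivity after regrowth.

6. Restore the recombineering functions and exchange the cassette for mCherry under streptomycin selection. Point mCherry in the collagen gene's direction, regardless of how the cassette lay.

7. Retransform to remove leftover intermediate, repeat the digest, and sequence the insert and both junctions before preparing DNA for injection.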